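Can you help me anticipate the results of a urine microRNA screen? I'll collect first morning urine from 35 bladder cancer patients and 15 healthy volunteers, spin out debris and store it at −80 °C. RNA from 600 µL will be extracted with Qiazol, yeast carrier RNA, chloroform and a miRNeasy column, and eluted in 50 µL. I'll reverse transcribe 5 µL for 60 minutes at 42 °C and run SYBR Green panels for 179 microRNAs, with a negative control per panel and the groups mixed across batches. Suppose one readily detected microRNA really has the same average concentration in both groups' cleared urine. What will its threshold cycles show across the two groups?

With fixed volumes throughout, I expect threshold cycle to track the microRNA's concentration in cleared urine, provided recovery and amplification are similar between groups.

Could patient urine behave differently? Blood is more common in it, and haem can inhibit the enzymes. However, the spin removes intact cells, and phenol-chloroform extraction followed by a column removes haem, salts and urea well. A one-cycle shift would require a consistent twofold loss of signal in patients, which seems unlikely. Any microRNA released by blood or tumour cells is already counted in the equal concentration you have supposed.

I also consider that threshold cycles are logarithmic, so equal arithmetic means need not give equal mean cycles. If patients are much more variable, their mean cycle could be somewhat later. That would take a marked difference in spread, and nothing here establishes one.

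So I expect broadly overlapping threshold cycles with similar group averages and no systematic separation. Individuals may span several cycles because urine concentration varies. Assuming a rough standard deviation of 1.5 cycles, a chance gap of about half a cycle between your group means would be unremarkable.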